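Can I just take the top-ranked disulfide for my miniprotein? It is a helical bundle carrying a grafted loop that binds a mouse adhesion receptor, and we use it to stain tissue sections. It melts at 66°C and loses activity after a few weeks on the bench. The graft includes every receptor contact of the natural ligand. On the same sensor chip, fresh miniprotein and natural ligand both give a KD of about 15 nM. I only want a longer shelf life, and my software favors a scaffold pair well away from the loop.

Yes, make that one first.

Placement needs a wider search when a graft binds much more weakly than its contacts should allow. In that case the helices may be shifted or splayed despite a respectable melting temperature, leaving few molecules in the binding conformation. Joining the far ends of the helices that carry the loop can then improve affinity tenfold or more, so you would compare crosslinks at several locations.

Your miniprotein, though, has all the natural contacts and already matches the natural ligand on the same chip. It is evidently presenting the loop about as well as the ligand does, and there is no shortfall for a crosslink to recover. Choosing a site for stability is reasonable.

Check that the suggested pair has a Cβ separation of about 3.5–4.5 Å, allows χ3 near ±90°, and replaces nothing that supports the loop. After oxidation, run a nonreducing gel to exclude covalent dimers. Repeat the binding measurement next to the parent, as you would after any mutation. If binding holds and the protein lasts longer on the bench, you are done.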